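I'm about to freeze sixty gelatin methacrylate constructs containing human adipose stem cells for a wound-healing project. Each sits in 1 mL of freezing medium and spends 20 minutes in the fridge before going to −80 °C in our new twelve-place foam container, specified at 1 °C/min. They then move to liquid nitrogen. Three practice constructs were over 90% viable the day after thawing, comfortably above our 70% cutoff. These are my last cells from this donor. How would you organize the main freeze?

Find out how fast your vials really cool before committing those cells. Containers with that specification can differ about threefold in cooling time. Your stain cannot settle the question, because damaged cells can remain intact for a day and then secrete little, stop dividing or die.

Start with a dummy vial containing 1 mL of your medium and a logging probe rated for −80 °C. Put matching vials in the other eleven places and seal the lid around the lead. Include your 20 minutes of refrigeration, then record every minute until the reading levels off. Do this about four times, starting from the same temperature.

Plot the traces and time the fall from −10 to −40 °C. Thirty divided by those minutes gives the rate in °C/min, so you want roughly half an hour. Be wary if the vial gets to −80 °C inside an hour. If it cools too quickly, switch containers or add insulation or thermal mass, then log it again. Once the decline is gradual and repeatable, keep that load, starting temperature and freezer position for all five batches. Base the earliest nitrogen transfer on the slowest trace.

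Then freeze a few spare constructs under those conditions. Thaw them, return them to culture, and examine them at 24 and 96 hours against unfrozen constructs from the same casting. Measure dead-cell fraction, cell number, spreading and VEGF release. Measure the gels too, and multiply density by volume to get total cells, since contraction alone can raise density by a third or more.

Proceed if viability holds through day four, total cells increase and VEGF accumulates, even if it stays below the unfrozen level. The evidence on cooling in hydrogels is narrow and does not identify an ideal total time, so this pilot is your check that the conditions suit your material.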